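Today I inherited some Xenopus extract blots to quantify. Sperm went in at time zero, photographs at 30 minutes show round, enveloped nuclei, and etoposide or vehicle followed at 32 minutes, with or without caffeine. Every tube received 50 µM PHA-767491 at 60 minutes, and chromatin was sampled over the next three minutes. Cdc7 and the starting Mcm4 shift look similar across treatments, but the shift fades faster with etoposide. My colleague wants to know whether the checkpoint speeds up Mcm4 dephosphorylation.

A quick verdict based on the starting lanes would wrongly say that the checkpoint does nothing to Mcm4. Cdc7 is normally in excess and replaces phosphate as it is removed. The useful information comes after PHA-767491 stops the kinase.

Is there any reason to distrust the ordinary comparison? Trouble arises when etoposide meets sperm that are still decondensing. It traps topoisomerase II, keeps nuclei small and lowers bound Cdc7 without involving the checkpoint. A caffeine-reversible loss of the shift then probably reflects both scarce kinase and checkpoint-driven dephosphorylation. Here the drug went in at 32 minutes, onto nuclei that had already formed. That cause is absent, and the similar Cdc7 signals agree. I can analyse these as usual.

1. I'll draw the same box around each Mcm4 band, subtract background and divide the box into equal top and bottom halves.
2. I'll calculate percentage hyperphosphorylation as 100 × top signal / total signal.
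3. I'll plot that against time since kinase inhibition, comparing each series with its own starting value. Vehicle should lose a modest part of the shift within three minutes, while etoposide should remove most of it.
4. I'll compare the caffeine series with their matching controls. If caffeine brings the etoposide decay back towards the vehicle rate, the acceleration depends on the checkpoint.
5. Because results are not uniform across labs, I'll check that the difference holds across our replicates and that a checkpoint marker responds in these samples.

If those checks agree, I'll tell my colleague that the checkpoint accelerates Mcm4 dephosphorylation. PP1 is the likely enzyme, though naming it would call for a test with 1.2 µM inhibitor-2. The question I was given can be answered with the existing design, and the dosing schedule can stay as it is.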